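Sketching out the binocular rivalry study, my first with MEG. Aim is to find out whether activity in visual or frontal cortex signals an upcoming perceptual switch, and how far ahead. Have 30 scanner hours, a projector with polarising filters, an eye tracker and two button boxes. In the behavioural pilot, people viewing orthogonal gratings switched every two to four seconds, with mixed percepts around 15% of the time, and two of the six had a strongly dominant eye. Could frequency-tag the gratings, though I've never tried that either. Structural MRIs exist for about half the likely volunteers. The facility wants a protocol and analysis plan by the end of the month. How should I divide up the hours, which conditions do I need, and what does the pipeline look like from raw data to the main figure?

I'd run about 18 people in 90-minute slots, keeping three hours for two pilots. Two things can masquerade as an early signal: motor preparation for the report, and aligning to switches. Alignment omits occasions when the same activity led nowhere, so decoding can rise early simply because a region's activity changes slowly.

Screen outside the scanner, adjusting contrast to balance the eyes and favouring volunteers with MRIs and longer percepts. A template fitted to digitised head shape will do for the rest.

Use three conditions, in interleaved one-minute trials:

1. Record 24 minutes of reported rivalry, holding one button per percept and neither for mixed. That should give roughly 400 switches.
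2. Record 12 minutes of replay, with gradual physical changes, to estimate report delay and motor activity.
3. Record 12 minutes of rivalry without report. Drift the gratings in opposite directions in all conditions, so optokinetic nystagmus reveals the percept.

I'd tag the gratings, for example at 12 and 15 Hz on a 120 Hz projector. Use the pilots to check both tags and the nystagmus, measure display lag with a photodiode, and confirm that the screen preserves polarisation. If nystagmus is unreliable, use stationary gratings and time unreported switches from the tags.

In MNE-Python, I would:

1. Remove bad channels, apply your system's noise suppression, filter causally at 0.1 to 100 Hz, and remove ocular and cardiac components with ICA.
2. Cut past-only windows at regular times throughout stable perception. Label each by whether a transition begins within 0.25, 0.5, 1 or 2 seconds, keeping natural class frequencies.
3. Extract predefined visual and frontal regions with an LCMV beamformer.
4. Test whether each region reduces log loss relative to a model using time since the last switch, cross-validating across trials. Repeat using eye data alone as a control.
5. Test that improvement with cluster permutations, and bootstrap participants for the regional difference.

The main figure shows improvement against forecast horizon for both regions, one panel per condition. With percepts this short, slow activity may truly forecast switches. Interpret leads cautiously, because smoothing smears effects backwards and stronger signals cross threshold sooner.

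If you add switch-aligned curves, compare the regions' relaxation times (how long fluctuations persist). Then simulate matching dynamics, with switch-associated states triggering switches through an independent random gate at your observed rate. If that reproduces the ramp, its onset is no evidence of early preparation. Permuting labels cannot check this.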